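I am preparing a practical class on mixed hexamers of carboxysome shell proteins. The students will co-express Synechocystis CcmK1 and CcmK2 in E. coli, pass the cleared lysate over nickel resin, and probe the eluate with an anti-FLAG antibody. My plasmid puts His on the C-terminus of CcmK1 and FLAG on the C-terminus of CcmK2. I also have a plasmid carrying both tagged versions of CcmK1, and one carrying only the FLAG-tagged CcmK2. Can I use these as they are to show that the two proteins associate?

Yes, use them as they are. Two C-terminal tags cause trouble with Synechocystis CcmK3 and CcmK4, where the tagged CcmK4 appears to be proteolysed and same-end tagging weakens the partner band. An untested pair would also call for comparing tag positions first. Your proteins, however, are Synechocystis CcmK1 and CcmK2, whose association is readily detected with both tags at the C-terminus. Have the students run the three cultures together, confirm bait recovery on a stained gel, and read the FLAG band against the CcmK1-only positive control and the bait-free background.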